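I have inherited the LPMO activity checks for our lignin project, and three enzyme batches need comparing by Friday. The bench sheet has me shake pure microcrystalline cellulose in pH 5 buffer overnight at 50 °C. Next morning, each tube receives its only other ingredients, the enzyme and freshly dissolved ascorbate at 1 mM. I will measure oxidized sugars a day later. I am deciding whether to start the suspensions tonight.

A warm wait would worry me if lignin were supplying all the electrons. Holding it with cellulose for a day can reduce product even with nothing discarded, so I would then add fresh lignin, cellulose and enzyme together. Reports on that effect are mixed, and I would check it against a held mixture.

These tubes, however, get their electrons from fresh ascorbate, which arrives with the enzyme. No lignin is soaking, and nothing depends on its phenolics. I will start the suspensions tonight and follow the sheet, with the usual blanks.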